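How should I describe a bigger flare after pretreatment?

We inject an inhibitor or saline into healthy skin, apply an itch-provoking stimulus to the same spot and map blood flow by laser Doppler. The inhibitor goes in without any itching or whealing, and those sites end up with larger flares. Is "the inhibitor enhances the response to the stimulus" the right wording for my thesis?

You cannot say that until you have imaged the injections without the stimulus. Vessels can dilate with neither itch nor wheal. For scale, 100 µl of intradermal saline gives approximately 3 cm² of flare, and including 1 mg furosemide roughly doubles it. Published experience is inconsistent, so test your own compound.

Inject inhibitor and equal-volume saline on opposite arms, scanning beforehand and at your usual times. Subtract their within-person difference from the difference you get with the stimulus. If little remains, you haven't demonstrated enhancement. Treat any remainder cautiously, because overlapping flares needn't sum.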